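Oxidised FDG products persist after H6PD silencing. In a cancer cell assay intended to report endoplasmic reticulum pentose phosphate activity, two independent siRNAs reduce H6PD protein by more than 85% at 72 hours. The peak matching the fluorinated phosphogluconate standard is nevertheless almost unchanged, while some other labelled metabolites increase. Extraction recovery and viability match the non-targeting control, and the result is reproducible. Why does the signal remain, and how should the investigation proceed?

Most likely, cytosolic G6PD makes much of that peak. It yields the same product as H6PD, and a whole-cell extract cannot distinguish compartments. Alternatively, a rising metabolite may co-elute and conceal a fall, or residual H6PD may suffice for tracer amounts of substrate.

1. Compare control, H6PD, G6PD and double knockdowns, expressing the peak relative to FDG-6-phosphate and total activity. A fall with G6PD silencing supports a cytosolic source, while a further fall in the double suggests both contribute. Don't substitute DHEA or G6PDi-1, which can raise this peak even when it depends on G6PD. Enzyme contributions and drug responses may differ between lines, so check any inhibitor against knockdown in yours.

2. In the same session, collect the peak and rerun it against the standard using a different separation. If it splits, requantify the authentic component.

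3. Sample at 15, 30, 60 and 120 minutes, because a pool that has plateaued can hide slower production.

4. If the peak is pure and survives both knockdowns, measure residual enzyme activities, then move to H6PD knockout with rescue.

The rising metabolites could reflect greater uptake or diversion of FDG-6-phosphate, so check whether their share of total activity also increases.

For now, avoid reporting this peak as ER pentose phosphate activity. If it proves independent of H6PD, try cortisone to cortisol conversion, which reports luminal NADPH supply provided the cells express 11β-HSD1.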